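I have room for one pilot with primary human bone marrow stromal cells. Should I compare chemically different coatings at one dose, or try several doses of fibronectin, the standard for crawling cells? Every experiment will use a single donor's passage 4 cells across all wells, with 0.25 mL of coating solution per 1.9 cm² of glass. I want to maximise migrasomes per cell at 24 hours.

Donor variation is the obvious worry, but it cannot explain differences between wells that share a donor. The larger issue is that one of your designs assumes you already know which process to encourage. Tuning a single ingredient finds that ingredient's best level, and cannot reveal a better one that works by other means. A fibronectin series takes crawling as the process to encourage. A flat response would look like the cells' ceiling, and a flat response is plausible, since going from 1 to 5 µg/cm² does not raise the share of cells with fibres.

Compare different coatings, and make sure poly-L-lysine is among them. Your cells also generate migrasomes without migrating, when their margins pull back. At 24 hours poly-L-lysine yields more per cell than fibronectin, collagen IV or laminins, probably because it holds fibres more tightly. The evidence is narrow, so let your pilot establish the size of the advantage.

For your wells, 38 µg/mL delivers 5 µg/cm². Use that for both poly-L-lysine and fibronectin. Count attached migrasomes around the whole of each cell, scoring over 50 cells per coating, and confirm the order of the medians across three independent experiments.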